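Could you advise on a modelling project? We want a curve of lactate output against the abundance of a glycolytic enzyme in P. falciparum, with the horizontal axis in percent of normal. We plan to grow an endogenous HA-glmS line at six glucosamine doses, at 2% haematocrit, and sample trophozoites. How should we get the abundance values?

Your axis is anchored to the natural organism, yet every sample comes from a modified one. Whenever a modification moves the starting level, percentages calculated from that start all inherit the same error. Should your line begin 2.5-fold high, the point labelled 40% would really be 100%. You would credit the parasite with spare enzyme capacity that it may not have.

Adding HA-glmS can raise expression that much with no glucosamine present. Nobody knows why, and your locus might shift differently or not at all. So include the unmodified parent, treated and untreated, and measure both lactate and enzyme in three stage-matched biological replicates. Use targeted mass spectrometry on peptides common to both lines, because anti-HA cannot see the parent's enzyme. Normalise for loading, set the untreated parent to 100%, and plot every tagged culture against it, including the one given no glucosamine.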